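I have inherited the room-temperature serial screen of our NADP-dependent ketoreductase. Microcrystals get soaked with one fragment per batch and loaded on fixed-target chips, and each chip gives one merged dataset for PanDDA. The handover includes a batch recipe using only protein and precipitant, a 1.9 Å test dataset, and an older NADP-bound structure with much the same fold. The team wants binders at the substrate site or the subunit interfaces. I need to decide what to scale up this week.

Most people would scale up the existing recipe, since it diffracts and leaves every pocket open. But PanDDA will still be comparing each dataset with the average of many. If the cofactor loops are loose without NADP, their conformations can shift from batch to batch, and those shifts will be reported as events. Merging many crystals on a chip won't remove differences between chips. Neither the resolution nor the overall fold tells me whether this will happen.

First I'll compare the two structures around the cofactor site, looking for unbuilt residues, poor density and raised B-factors. If NADP orders that region, or the answer is unclear, I'm growing the slurry with NADP. That is the decision that matters most, and it costs us little because nobody asked for that pocket.

I'll add the cofactor to the protein before the precipitant. Borrowing from NAD practice, I'll start at 5 mM for 20 mg/ml protein, with 15–30 minutes on ice purely as a precaution. I need L/(L + Kd) above 0.95, so free NADP after mixing, L, must exceed 19 times Kd. Substrates and inhibitors stay out.

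Next comes a mock soak in 10% DMSO for 24 hours, matching a starting condition of 100 mM fragment. If the cofactor density fades or the loops loosen, I'll put NADP in the soak too.

Then I'll collect about 40 solvent-only datasets from separately soaked batches, plus a few with fragments. Events that keep landing on the same loops in the blanks mean heterogeneity. I'll complete the ground-state model, termini included, and reconsider the protein state if they persist. In the full screen I'll inspect spare density beside convincing ligands, since it may be a real conformation that the fragment stabilizes.

The evidence for this approach is narrow, so my pilot has to confirm it on chips. I won't promise anyone a hit rate.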